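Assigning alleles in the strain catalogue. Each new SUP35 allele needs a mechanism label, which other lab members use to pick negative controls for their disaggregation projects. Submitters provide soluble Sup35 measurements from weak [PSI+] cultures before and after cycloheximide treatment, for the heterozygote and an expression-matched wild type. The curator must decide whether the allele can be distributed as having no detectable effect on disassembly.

1. Calculate R = soluble after / soluble before for both strains, because continued monomer capture normally lowers the pool.
2. Compare mutant R with wild-type R, rather than 1, because a flat signal can conceal release.
3. Request parallel cultures with 3 mM guanidine hydrochloride, because inhibiting Hsp104 should restore the decline if release masked it.
4. Label the allele "enhanced resolubilization" if its R exceeds wild type's and guanidine lowers it, both significantly, since together these argue against failed incorporation.
5. Approve a negative control only if it declines like wild type even at higher dose, because sensitivity depends on dose.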